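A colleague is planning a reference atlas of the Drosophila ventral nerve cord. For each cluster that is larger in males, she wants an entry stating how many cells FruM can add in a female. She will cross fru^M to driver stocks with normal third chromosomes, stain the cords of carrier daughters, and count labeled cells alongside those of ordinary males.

These counts will come from daughters that inherit fru^M opposite a wild-type allele. In the brain's Tk-GAL4 neurons, that genotype gives an incomplete labeled set, while fru^M over the fru^4-40 deficiency gives the full male number. Nobody knows why, or whether cord neurons behave likewise. She should count both female genotypes against males with identical labeling, avoiding fru^FLP, which limited evidence marks as hypomorphic. Where both match males, her cross suffices. Where neither does, she should examine labeling and doublesex dependence. Where only fru^M/+ falls short, she should enter the deficiency count.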